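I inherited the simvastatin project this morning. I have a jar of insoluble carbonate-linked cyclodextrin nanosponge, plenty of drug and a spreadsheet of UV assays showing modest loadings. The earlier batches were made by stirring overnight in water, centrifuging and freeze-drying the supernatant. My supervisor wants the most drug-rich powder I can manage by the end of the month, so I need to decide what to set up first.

Simvastatin hardly dissolves in water, so the network was probably starved of drug, however favourable the cavity binding. Any loaded particles in the pellet were lost too. An ethanol soak with filtration might give roughly tenfold more.

If my polymer tolerates absolute ethanol, I'll fully dissolve drug at 10 mg/mL, add carrier at 5 mg/mL and stir for 48 hours in the dark at room temperature. I'll dry the filtered solid for three days at 25 °C. Precedent is slim, so I'll also assay identically recovered batches from water and 50% ethanol.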